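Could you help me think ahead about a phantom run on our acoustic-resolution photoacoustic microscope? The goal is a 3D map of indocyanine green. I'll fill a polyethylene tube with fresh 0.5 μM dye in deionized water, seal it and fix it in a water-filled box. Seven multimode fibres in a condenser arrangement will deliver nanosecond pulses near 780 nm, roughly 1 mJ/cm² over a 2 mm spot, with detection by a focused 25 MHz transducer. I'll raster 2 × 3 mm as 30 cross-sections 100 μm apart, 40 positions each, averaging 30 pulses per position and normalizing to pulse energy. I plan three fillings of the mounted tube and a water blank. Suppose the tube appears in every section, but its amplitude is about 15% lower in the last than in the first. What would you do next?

Your 2 mm spot is much wider than the 100 μm step, so the sealed dye is illuminated long before it is imaged. Each section takes 1,200 pulses. Dye in the first is nearly fresh, whereas dye in the last has already received roughly 10,000 pulses, or 10 J/cm².

Is that enough to bleach it? With an absorption cross-section of roughly 5 × 10⁻¹⁶ cm², each molecule is excited once or twice per pulse. A 15% loss then needs only about one destruction per 100,000 excitations, which is quite plausible for indocyanine green in water. Pulse-energy normalization and the blank won't correct this, and three fillings scanned identically would reproduce it.

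I would refill without moving the tube and scan in reverse. If the dim end swaps, the loss follows scan order. If it stays, suspect tube tilt relative to the acoustic focus. Also remeasure the starting section afterwards, and compare with a filling left dark equally long. If bleaching is confirmed, flow fresh dye slowly through the tube or average fewer pulses before treating amplitude as concentration.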